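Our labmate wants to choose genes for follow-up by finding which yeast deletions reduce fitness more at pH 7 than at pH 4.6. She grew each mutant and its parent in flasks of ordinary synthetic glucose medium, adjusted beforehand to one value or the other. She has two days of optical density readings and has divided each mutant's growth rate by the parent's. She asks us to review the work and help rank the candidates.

Before ranking anything, repeat the growth measurements with 2.5 g/L ammonium sulfate and 2.5 g/L urea as the nitrogen supply. With ammonium alone, both sets of flasks acidify, which erodes the intended contrast. Dividing by the parent cannot restore it. Urea counters that acidification, although on its own it raises pH and can slow growth badly.

Use 1.7 g/L yeast nitrogen base without amino acids or ammonium sulfate, 20 g/L glucose and the required supplements. For pH 4.6, add 9.4 mM disodium hydrogen phosphate and 5.3 mM citric acid. For pH 7, use 16.5 and 1.8 mM respectively. Adjust with either stock and sterilize by filtration to protect the urea.

Keep both buffers this weak. About 35 mM already prolongs lag at neutrality, so more could make buffer sensitivity look like pH sensitivity.

Few strains have been tested, so pilot growth against ordinary medium and check starting, midpoint and final pH, allowing up to about half a unit of decline. Then rank mutants by relative growth rate at 7 divided by that at 4.6, lowest first.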